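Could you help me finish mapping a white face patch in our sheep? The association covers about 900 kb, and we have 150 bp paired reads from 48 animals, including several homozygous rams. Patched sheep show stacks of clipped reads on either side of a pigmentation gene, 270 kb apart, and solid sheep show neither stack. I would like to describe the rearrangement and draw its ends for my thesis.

Draw no ends yet. Sequence that the reference lacks can send reads to a short, similar repeat elsewhere, creating a sharp stack, unique to carriers, on perfectly intact DNA.

Run long-range PCR across each site in homozygous rams and solid controls, allowing for oversized products, and sequence the amplicons with long reads. Insert whatever new allele you recover into the reference at the place its flanks specify, then realign all 48 animals. If that allele explains everything, both stacks will go. A surviving stack suggests faulty assembly or another variant.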